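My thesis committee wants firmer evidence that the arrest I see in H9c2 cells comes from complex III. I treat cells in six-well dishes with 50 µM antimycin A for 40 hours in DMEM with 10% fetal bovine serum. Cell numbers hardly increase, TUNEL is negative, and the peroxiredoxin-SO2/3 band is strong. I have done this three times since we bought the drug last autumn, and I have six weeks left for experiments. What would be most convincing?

The natural first move is to add replicates and another oxidative stress assay. Neither would settle it. Antimycin is made by fermentation, and at 50 µM your purchase could arrest cells that other lots leave dividing, with an equally strong peroxiredoxin band. Being far above the saturating dose offers no protection, since extra activities may emerge there. Spend your time mainly on comparing lots.

In week one, set aside last autumn's material and get two more lots, using at least one other vendor. Check and record that the lot numbers differ. Try them on a small scale, plating thinly enough for 40 hours of unrestrained growth, because you should expect denser dishes.

In weeks two to four, run all three with vehicle in every experiment, at several doses up to 50 µM. Verify by respirometry that the block is present at both the beginning and the end. Include myxothiazol if you can.

Take starting and finishing nuclear counts, express growth as log2(final count/initial count), and give each lot its own difference from vehicle. Measure EdU uptake too. Add Annexin V/7-AAD, which can reveal slight death that TUNEL misses. Don't substitute MTT for counting, as the treated cells get bigger.

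In week five, blot the lots together for ATF4, CHOP and HO-1. Be wary of one that induces them far more than the rest, though there is no established pass mark.

In week six, having used one serum batch so far, repeat the key comparison in a different one, because serum can shift sensitivity.

If every lot stops growth where it stops respiration, especially with myxothiazol concurring, you have your evidence. If cells multiply through a continuous block with even one lot, tell the committee that inhibition alone does not explain the arrest, and show the lots unpooled. This behavior is only thinly characterized, so leave its chemical cause open and confine your claim to your cells and medium.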